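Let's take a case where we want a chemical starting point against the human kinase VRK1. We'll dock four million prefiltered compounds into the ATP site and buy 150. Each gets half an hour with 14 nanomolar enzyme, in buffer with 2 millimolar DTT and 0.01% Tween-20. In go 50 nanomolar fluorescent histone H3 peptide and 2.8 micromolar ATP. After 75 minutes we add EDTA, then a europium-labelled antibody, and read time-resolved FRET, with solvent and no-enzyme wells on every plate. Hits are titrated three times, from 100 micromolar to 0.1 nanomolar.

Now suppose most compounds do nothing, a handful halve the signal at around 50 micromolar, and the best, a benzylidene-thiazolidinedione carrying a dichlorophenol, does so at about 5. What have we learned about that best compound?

Let's imagine this compound eventually proves useless despite perfect plates. Our solvent and no-enzyme wells contain no compound, so they cannot show it interfering with detection. The conjugated benzylidene system could absorb the ultraviolet light that excites europium. With a rough extinction coefficient of 30,000 and a 3 mm path, though, 5 micromolar gives an absorbance near 0.05. That costs about 10% of the signal, and we need 50%. Time gating removes ordinary compound fluorescence. Direct quenching remains possible, but should show in the donor readings, and a ratio corrects much of any attenuation.

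Could we instead be disabling the enzyme nonspecifically? This scaffold can aggregate or act as a Michael acceptor. However, Tween suppresses colloidal inhibition, and DTT is in 400-fold excess at the midpoint, competing with enzyme cysteines. The dichlorophenol is also likely to be substantially ionized, which helps solubility. Neither route is excluded, but the structural alert alone doesn't make either the leading explanation, and a halogenated phenol is a plausible ATP-site binding group.

Then we have potency to consider. We used only 2.8 micromolar ATP, so a competitive inhibitor would be much weaker against the millimolar ATP in cells. That is acceptable for a starting point.

We have most likely found a real, modest VRK1 inhibitor, with an IC50 near 5 micromolar under these conditions, and it is worth following up. Its docked pose and selectivity remain unestablished. Next we add fresh compound after the EDTA, where a true inhibitor should do little, then test ATP competition, confirm binding independently and try close analogues.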